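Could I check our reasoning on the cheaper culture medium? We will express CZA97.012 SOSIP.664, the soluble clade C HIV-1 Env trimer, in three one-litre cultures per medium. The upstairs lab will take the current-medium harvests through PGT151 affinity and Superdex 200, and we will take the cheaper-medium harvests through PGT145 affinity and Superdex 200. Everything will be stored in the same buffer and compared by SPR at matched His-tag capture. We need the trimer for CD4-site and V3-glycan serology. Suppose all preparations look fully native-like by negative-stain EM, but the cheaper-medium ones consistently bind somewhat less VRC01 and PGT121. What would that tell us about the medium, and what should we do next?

The medium could plausibly alter binding, because nutrient supply affects glycan occupancy and processing. PGT121 depends on glycans around the V3 base, and glycans bordering the CD4 site restrict VRC01 access. However, every cheaper-medium culture also passes through a different laboratory and a different affinity column, so three replicates would reproduce a purification effect as faithfully as a medium effect.

The shared steps are unlikely culprits. Superdex 200 removes aggregates and smaller species in both arms, the common storage buffer removes solvent differences, and matched His-tag capture largely equalises the amount of Env on the chip. None of these ensures that the captured molecules are equivalent.

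The affinity antibodies select as well as purify. PGT145 recognises the trimer apex, whereas PGT151 recognises the cleaved gp120–gp41 interface and depends on complex glycans. Since Env is a mixture of glycoforms and conformations, the columns could recover different populations from an identical harvest. Neither targets the VRC01 or PGT121 site directly, but glycan processing and conformation can be correlated across a trimer. Negative-stain EM cannot exclude this, because molecules with the same native-like outline can differ in both respects.

A modest loss of binding is therefore compatible with either cause, and it concerns exactly the epitopes needed for serology. Repurifying the finished preparations would not restore molecules discarded by the first column, so a fair comparison must start from harvests.

The result would not establish that the cheaper medium is worse. The confounding is certain, although column selection remains an unproven explanation. Purify three harvests per medium in one laboratory, all by PGT151 affinity and Superdex 200, then repeat the matched-capture SPR and judge the medium on that comparison. If the cultures have not yet been processed, make this change now.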